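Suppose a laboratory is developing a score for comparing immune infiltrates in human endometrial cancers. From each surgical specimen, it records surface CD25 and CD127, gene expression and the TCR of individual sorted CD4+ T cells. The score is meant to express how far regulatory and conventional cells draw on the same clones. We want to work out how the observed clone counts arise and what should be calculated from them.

A dividing T cell passes its receptor to its descendants, while their surface markers can change. One clone can therefore occupy several gates. Let its frequencies be r among CD25+CD127-low cells, d among CD25+CD127+ cells, and c among CD25-negative cells.

Summed over clones, Σrc is the probability that cells drawn from the first and last gates match. Normalizing gives the Morisita–Horn similarity:

M(r,c) = 2Σrc / (Σr² + Σc²).

The blood convention merges double-positive and CD25-negative cells. If double-positive cells form a fraction w of that pool, its clone frequencies are q = (1 − w)c + wd. Hence:

Σrq = (1 − w)Σrc + wΣrd.

The second term makes overlap positive even when Σrc is zero, provided Tregs and double-positive cells share clones. It represents sharing between lineages only if the double-positive cells are conventional. In breast tumors they can instead resemble activated Tregs and share extensively with them. Discarding them removes the term but also hides a possible intermediate. The procedure follows from this.

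First, retain all three gates.

Second, establish what the double-positive cells are in each specimen. The breast evidence is thin, and its extension to endometrial cancer must be verified. FOXP3, CCR8, LAYN, CTLA4 and TNFRSF9 near Treg levels and above CD25-negative levels, with reduced IL7R, support a Treg-like state. High CD40LG, TCF7 and ANXA1 without that program support conventional identity. Also flag uncertain cells in the Treg gate that have little FOXP3 and high CXCL13, PDCD1 and IFNG.

Third, report M(r,c), M(r,d) and M(d,c) per patient, reserving M(r,q) for sensitivity analysis. List clones with all three frequencies above zero. Sum r over clones with d > 0, and separately over those with c > 0.

Fourth, allow for measured impurity. If Tregs contribute a fraction e of another gate, a clone appears there at roughly e × r through contamination alone.

Because M is symmetric, it cannot indicate a direction of conversion.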